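A stem cell population that loses one doubling a day relative to its neighbours falls to about an eighth of its share in three days. Potent differentiation factors impose such handicaps, so late screening harvests lose strong hits.

Tiny clots in rat brain vessels are also easily missed. They arrive and obstruct flow, but can be cleared before sections are cut the following day. In each case, unrecognised removal outpaces the sampling schedule.

**Worked case**

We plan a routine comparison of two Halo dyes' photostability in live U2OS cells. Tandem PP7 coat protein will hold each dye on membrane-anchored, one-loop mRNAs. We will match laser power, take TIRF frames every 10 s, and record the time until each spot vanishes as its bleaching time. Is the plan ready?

The design assumes that its subjects stay put between observations. If they are removed sooner, later samples mostly report that removal. The labelled protein corresponds to the responding cell or clot, and dissociation removes it. Both dyes would seem short-lived, and a real difference could be lost.

PP7 leaves its loop after about 3.6 s on average, despite nanomolar affinity, and newcomers reoccupy it. Disappearance therefore usually means dissociation. Confirm this with about 1 nM ligand and 100 ms exposures every 0.3 s at several laser powers. Dwell should change little with power, and should shorten on a weaker loop. For the dye comparison itself, use HaloTag fused directly to a stable, immobile structure in live cells, so that the label stays put during the recording.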